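A microscopist would naturally assume that brain sections digested with protease have nothing left for antibodies to recognise. Yet restaining insect sections before swelling them in gel can improve the image considerably, possibly because some targets or earlier antibody fragments persist.

An RNA biochemist might similarly expect the detergent Empigen to strip away every protein not directly bound to RNA. But the exon junction complex locks around its RNA and holds, so even an indirect subunit retrieves it. Both expectations overlook something tough enough to give a signal.

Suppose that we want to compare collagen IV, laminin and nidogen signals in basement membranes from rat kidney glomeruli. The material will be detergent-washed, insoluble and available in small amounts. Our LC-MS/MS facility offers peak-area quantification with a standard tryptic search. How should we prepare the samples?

Dissolving this material means attacking one of its analytes, and useful treatments often get rejected for that reason although a readable part would survive. The match is one of pattern only.

| Case | Treatment | What persists |
|---|---|---|
| Brain | Protease | Possibly antibody targets |
| RNA | Empigen | Locked complex |
| Membrane | Collagenase | Probably collagen IV's NC1 end domains |

Avoiding collagenase could leave much of the sample undissolved. In retinal vessels, collagenase followed by trypsin leaves collagen IV a leading component, at roughly 13–21% of matrix peak area. Kidney needs its own pilot. Digest with 250 U/mL collagenase for 24 hours at 37°C, reduce, alkylate and trypsinise overnight. Unlike a pulldown, this procedure must have no washes between treatments, since the survivors are soluble. Confirm dissolution, analyse the whole digest, and look for prominent collagen IV with α1:α2 near 2:1.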